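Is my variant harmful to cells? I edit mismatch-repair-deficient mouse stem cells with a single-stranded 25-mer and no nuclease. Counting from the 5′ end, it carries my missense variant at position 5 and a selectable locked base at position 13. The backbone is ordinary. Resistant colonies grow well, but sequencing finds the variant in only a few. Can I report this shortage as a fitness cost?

Not yet, because even harmless changes there usually get lost. An endonuclease apparently removes the 5′ arm after annealing, while the selected base survives.

Reorder with phosphorothioates at linkages 5–6, 6–7 and 7–8, immediately 3′ of your variant. This can lift retention from roughly a tenth to nine tenths. Terminal protection misses the internal cut, and a block further inward leaves cleavable bonds.

Evidence covers one locus and position, so include an identically protected silent change as a control. Then test fitness by comparing growth of confirmed clones with and without your variant.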